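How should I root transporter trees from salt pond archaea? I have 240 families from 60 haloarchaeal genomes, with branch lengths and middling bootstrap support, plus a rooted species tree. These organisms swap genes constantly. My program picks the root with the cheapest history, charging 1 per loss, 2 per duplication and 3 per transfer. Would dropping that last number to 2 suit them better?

Go the other way and charge 5. Costlier transfers give better roots even in organisms that swap genes often. With heavy transfer or shaky trees, though, even tuned reconciliation loses to minimal ancestor deviation (MAD), which chooses the root that makes branch lengths most clocklike. Abundant transfers also drag reconciliation roots out toward the leaves.

So run MAD first, then reconcile to count transfers. Given your middling support, use 1/2/5 rooting only for families with at most about one transfer per twenty leaves. Leave the rest where MAD put them.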